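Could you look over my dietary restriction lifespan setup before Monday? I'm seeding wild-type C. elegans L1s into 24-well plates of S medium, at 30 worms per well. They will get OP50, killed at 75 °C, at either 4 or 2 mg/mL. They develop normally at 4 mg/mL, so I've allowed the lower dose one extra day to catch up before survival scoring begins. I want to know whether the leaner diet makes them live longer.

An extra day may not help, because the worms at 2 mg/mL might not mature at all. Larvae can cope with something like a thirtyfold cut in live bacteria, yet a twofold cut in heated bacteria can push them into dauer arrest, probably because heat destroys essential nutrients. That margin is poorly documented, and yours may differ.

I would grow every larva at 4 mg/mL. Once they are young adults, wash them, divide them between 4 and 2 mg/mL, and start scoring.

If you specifically need lifelong restriction, calibrate first.

1. Standardize heating, storage and worms per well.
2. Put L1s on your actual batch at 8, 4, 3, 2 and 1 mg/mL, with matching live-food wells to reveal the effect of heating.
3. Record the adult fraction daily for a week. Test a sample of thin, dark, non-pumping larvae in 1 percent SDS, which dauers survive.
4. Accept only doses at which nearly all mature, since a few escapers make a biased cohort. If 2 mg/mL fails, dilute less or raise both doses.

Set your calendar afterward, and recheck every new batch.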